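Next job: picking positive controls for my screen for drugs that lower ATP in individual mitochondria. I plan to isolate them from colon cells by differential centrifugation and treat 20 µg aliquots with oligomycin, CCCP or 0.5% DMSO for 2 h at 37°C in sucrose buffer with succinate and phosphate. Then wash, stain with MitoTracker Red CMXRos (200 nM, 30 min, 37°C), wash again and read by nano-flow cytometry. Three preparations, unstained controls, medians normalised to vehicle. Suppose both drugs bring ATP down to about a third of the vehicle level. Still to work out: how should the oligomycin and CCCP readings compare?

Let's follow the ATP first. Succinate oxidation pumps protons out of the matrix, and ATP synthase uses their return to phosphorylate ADP, of which we have only the endogenous supply. Oligomycin blocks the synthase, while CCCP lets protons bypass it. Both lower ATP, but nothing in our staining step binds or consumes ATP, so that number never reaches the detector.

Now we follow the dye. CMXRos is a lipophilic cation drawn into the matrix by membrane potential. Some reacts with thiols and stays, while much of the remainder leaves in the wash. The cytometer therefore records mainly the potential during staining, plus some nonspecific binding. CCCP collapses that potential. Oligomycin closes a route for proton return, so it preserves or raises it. With no added ADP, our vehicle mitochondria are already near their resting maximum, and any rise should be modest.

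Could the first wash erase the difference? Oligomycin stays tightly bound, but CCCP can partly wash out, particularly if albumin is present, allowing some recovery. Two hours at 37°C also wears down isolated mitochondria, and staining without succinate would weaken the vehicle signal further. Either could narrow the gap, but neither would make the dye report ATP.

We should expect CCCP to read well below vehicle, towards the nonspecific staining floor, and oligomycin to read about the same as vehicle or somewhat higher, despite their equal ATP levels. As planned, the screen would find depolarising compounds and miss synthase inhibitors. We need an ATP-selective readout, such as a matrix-targeted ATP sensor expressed before isolation, checked against luciferase measurements on the pellets with a defined ADP supply. Both drugs can then serve as positive controls, with CMXRos kept as a companion measure of potential.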